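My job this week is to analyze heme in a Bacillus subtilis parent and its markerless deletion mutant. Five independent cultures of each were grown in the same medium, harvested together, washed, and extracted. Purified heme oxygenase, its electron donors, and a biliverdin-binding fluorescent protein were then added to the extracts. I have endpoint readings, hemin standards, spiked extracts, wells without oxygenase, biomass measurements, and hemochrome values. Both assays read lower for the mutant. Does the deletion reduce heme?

The obvious first move is to convert the readings to heme per biomass and compare the strains, and that is the right move here.

An oxygenase-based readout would worry me if the bacteria had carried it while growing. It consumes heme, and even uninduced expression might disturb mutant and parent differently enough to reverse their order. Chemical confirmation in those cells would not settle the matter. Here, though, the proteins were added after extraction. They could not have influenced the living cultures, so I already have a sensor-free comparison.

I'll proceed with the ordinary analysis.

1. I'll subtract each extract's reading without oxygenase, which accounts for background fluorescence and any biliverdin already present.
2. I'll convert the corrected signals using the hemin standards, checking that the samples fall within the useful range and that spike recovery is similar for both strains.
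3. I'll correct for dilution and divide by the biomass extracted. Technical wells get averaged, leaving one value for each independent culture.
4. I'll take logs, calculate the mutant mean minus the parent mean, and obtain a 95% Welch confidence interval. Exponentiating gives the mutant-to-parent ratio and its interval.
5. I'll repeat that calculation with the hemochrome values and compare the direction and size of the two estimates. Agreement supports the measurement, while a substantial mismatch would send me back to the blanks and standards.

There is no reason to build empty-vector strains or blot for leaky sensor expression, because these bacteria never contained the construct.

If the normalized ratios and their intervals lie below one, I'll report that the deletion lowers cellular heme under these growth conditions. If the intervals include one, I'll give the estimates and say that the data do not establish a decrease.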